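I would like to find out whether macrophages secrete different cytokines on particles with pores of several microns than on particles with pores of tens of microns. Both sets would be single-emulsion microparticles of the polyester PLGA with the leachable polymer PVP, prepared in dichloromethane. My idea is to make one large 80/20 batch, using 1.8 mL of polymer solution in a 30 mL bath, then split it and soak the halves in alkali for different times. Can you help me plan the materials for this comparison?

Make two separate batches, each with 0.6 mL of polymer solution per 30 mL bath, and set their pore sizes through the PVP fraction. At that 2% ratio, 70/30 PLGA/PVP gives pores of several microns and 40/60 gives tens of microns.

Your proposed ratio is 6%. The 80/20 blend forms micron-scale pores at 2–2.5%, but small ones or none from 3%. Alkali only partly compensates, and particles made even at 2.8–3% stay comparatively dense after etching. Your cytokine comparison would lack the contrast it is meant to test.

Use 200 g/L total polymer and a 0.5% polyvinyl alcohol bath. Homogenize for one minute at 10,000–13,000 rpm, evaporate overnight, freeze-dry, wash out the PVP, and sieve both sets to 40–100 µm. Record their pore sizes by scanning electron microscopy.

"Does anyone actually know why adding more solution spoils the pores?"

The cause isn't settled. PVP probably escapes into the bath before the PLGA hardens, though changes in mixing or water uptake could be responsible. The remedy is the same either way, so make both sets at 2%.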